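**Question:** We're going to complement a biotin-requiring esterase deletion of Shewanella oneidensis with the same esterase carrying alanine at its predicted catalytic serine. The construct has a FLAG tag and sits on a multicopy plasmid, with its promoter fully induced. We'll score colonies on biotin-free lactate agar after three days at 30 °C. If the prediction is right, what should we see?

**Best answer:** That depends on whether disabling a protein equals removing it. Often some function survives, and it can produce quite a different outcome. Yeast with no securin, a regulator of chromosome separation, separate their chromosomes late, yet yeast depleted of it can do so early, probably because the leftovers still perform its activating job.

Your leftovers would be slow catalysis, multiplied by heavy expression and feeding a tiny vitamin requirement. That combination can let a nucleophile mutant grow in E. coli. I can only suspect it in your host, and some mutants may be wholly inactive, but you could see colonies and abandon a correct assignment.

Add plates without inducer, and judge the mutant there, provided the wild type complements and empty vector fails. If the wild type needs induction, give the minimum. A correct prediction should mean little or no mutant growth at that level, and colonies appearing only on full induction remain consistent with a lost nucleophile.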